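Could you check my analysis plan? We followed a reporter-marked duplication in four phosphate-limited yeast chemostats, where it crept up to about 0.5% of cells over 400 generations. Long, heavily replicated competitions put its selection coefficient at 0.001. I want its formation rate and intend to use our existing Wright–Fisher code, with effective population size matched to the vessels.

Your selection coefficient of 0.001 is what settles this. Wright–Fisher fits overstate formation rates severalfold in chemostats when selection is strong, around 0.1. At an advantage as small as yours, they perform about as well as an explicit chemostat model, so go ahead with your code. Use broad log-uniform priors for the rate and selection coefficient, fit the four vessels separately, and check that simulations from the fitted parameters resemble your observations. Report the rates and credible intervals as they come, with no correction factor.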